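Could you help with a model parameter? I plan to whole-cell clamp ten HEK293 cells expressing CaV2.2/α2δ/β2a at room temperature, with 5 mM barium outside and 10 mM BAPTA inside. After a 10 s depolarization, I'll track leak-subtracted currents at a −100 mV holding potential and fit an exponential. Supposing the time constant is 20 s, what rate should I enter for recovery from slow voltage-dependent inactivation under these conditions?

For a first-order return from an inactivated state, recovery follows an exponential whose time constant is the reciprocal of the sum of the entry and exit rates. At −100 mV, entry into slow inactivation should be negligible, so the fitted time constant gives the exit rate directly.

A 10 s pulse does admit a good deal of barium, which would matter if the ions themselves were inactivating the channels. However, current-dependent inactivation of CaV2.2 works through calmodulin, which barium activates very poorly. It also depends on a cell-wide rise in calcium, which 10 mM BAPTA strongly suppresses. Your conditions are therefore well suited to isolating voltage-dependent inactivation. The β2a subunit also suppresses fast inactivation, and a 20 s recovery fits the slow process.

Enter k = 1/τ = 1/(20 s) = **0.05 s⁻¹**, or 5 × 10⁻⁵ ms⁻¹ if your model runs in milliseconds. This is the recovery rate at −100 mV and room temperature, and it corresponds to a half-time of about 14 s.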